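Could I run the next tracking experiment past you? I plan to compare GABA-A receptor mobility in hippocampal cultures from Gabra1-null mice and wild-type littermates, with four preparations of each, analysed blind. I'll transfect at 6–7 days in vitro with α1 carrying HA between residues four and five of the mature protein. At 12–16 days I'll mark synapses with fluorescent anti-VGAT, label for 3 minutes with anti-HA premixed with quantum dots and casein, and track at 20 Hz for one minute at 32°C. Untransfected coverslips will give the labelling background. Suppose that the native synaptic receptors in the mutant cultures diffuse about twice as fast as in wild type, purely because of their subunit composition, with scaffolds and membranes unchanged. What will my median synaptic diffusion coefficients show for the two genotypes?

I'd expect similar medians in both genotypes, with the twofold difference largely or entirely missing. Your quantum dots only see receptors containing HA-α1, and transfecting that into a null neuron puts back the very subunit it lacks. So you'd be tracking α1-containing receptors in both cultures, among the same scaffolds and membranes, while the fast native receptors without α1 stay invisible.

Could the tag or overexpression shift mobility a little? Perhaps, but that would apply to both groups, and even a perfectly harmless tag would leave this rescue problem. I'd instead label a subunit present in both genotypes, ideally endogenous γ2 with an antibody against its extracellular domain.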